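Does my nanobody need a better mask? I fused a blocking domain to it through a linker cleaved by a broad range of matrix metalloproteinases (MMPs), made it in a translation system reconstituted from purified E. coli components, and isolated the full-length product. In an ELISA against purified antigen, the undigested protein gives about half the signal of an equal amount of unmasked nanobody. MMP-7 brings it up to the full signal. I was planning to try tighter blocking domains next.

Yes, try them. Such background can mislead when the protein comes from HEK-293T, which expresses MMP-2, -11, -15, -16 and -17 and can activate it almost completely. There, marimastat tends to leave residual activity, while knocking out all five genes can eliminate it. Reports vary between labs, so check against a length-matched 3C protease linker if you ever switch to those cells.

Your reconstituted system contains no MMPs, however, and your ELISA involves no cells. Weak masking is the right reading. Compare the new domains at equal concentrations, with and without digestion.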